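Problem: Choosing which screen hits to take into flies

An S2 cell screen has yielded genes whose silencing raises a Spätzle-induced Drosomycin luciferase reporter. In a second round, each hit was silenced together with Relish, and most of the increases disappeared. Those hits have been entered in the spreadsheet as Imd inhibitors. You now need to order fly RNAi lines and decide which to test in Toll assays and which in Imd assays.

Diagnosis: The pathway labels are not yet supported. This reporter needs both Dorsal and Relish in Spätzle-stimulated S2 cells, even when upstream Imd signalling plays no part. Removing Relish can therefore erase the effect of losing a true Toll inhibitor.

Remedy: Reassign the hits before ordering.

1. Check your stock, because laboratories disagree on this requirement. Expect MyD88, Dorsal or Relish dsRNA alone to remove most induction, and Imd or Kenny dsRNA to spare it.
2. Verify that the Imd and Kenny dsRNAs suppress an Attacin A reporter after four hours with heat-killed E. coli.
3. Co-silence each hit with MyD88, Imd or GFP, keeping total dsRNA constant. Express each reporter-to-normaliser ratio as a percentage of the induced GFP-only ratio.
4. Send hits suppressed by MyD88 dsRNA, but not Imd dsRNA, for Toll follow-up. Suppression by Imd dsRNA implicates Imd. Neither result places the hit upstream of the adaptor.

In flies, measure several target genes with and without infection, remembering that Dif is the main Toll effector in adults.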